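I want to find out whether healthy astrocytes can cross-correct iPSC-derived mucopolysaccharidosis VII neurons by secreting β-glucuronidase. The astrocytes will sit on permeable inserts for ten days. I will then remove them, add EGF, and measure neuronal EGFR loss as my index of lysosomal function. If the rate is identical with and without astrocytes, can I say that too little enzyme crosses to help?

That inference needs your indicator to respond whenever the cells benefit. But lysosomes receive material through several supply lines, and trouble on one needn't slow another. An indicator on an unaffected line stays put however well the therapy works.

In these neurons, EGFR breakdown can be normal from the outset and unmoved even by purified enzyme. Identical rates would therefore fit complete cross-correction just as well as none, and you might abandon a working approach.

The impairment can depend on the cargo. The coxsackievirus and adenovirus receptor (CAR) can resist degradation in patient neurons, though not in progenitors, and supplying enzyme restores its removal. Its raft-dependent internalization is the probable reason, although neither that explanation nor the generality across patients is established.

Measure both receptors, and add healthy neurons and patient neurons given recombinant enzyme as references. For CAR, apply recombinant canine adenovirus type 2 fiber knob (200 ng/mL, 15 minutes, 4°C), warm to 37°C in fresh medium, and sample at 0, 0.5 and 2 hours, or later if healthy neurons require it. Doubt the astrocytes only if recombinant enzyme restores CAR loss and co-culture doesn't.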